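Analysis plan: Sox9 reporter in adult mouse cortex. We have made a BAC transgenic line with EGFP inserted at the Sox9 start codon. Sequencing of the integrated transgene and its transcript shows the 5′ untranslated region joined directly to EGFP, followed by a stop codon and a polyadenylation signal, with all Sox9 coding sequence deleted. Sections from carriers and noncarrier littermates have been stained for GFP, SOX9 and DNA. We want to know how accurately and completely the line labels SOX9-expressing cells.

The natural first move is to count double-positive cells, and that is the right analysis for this line. Such counts become circular when a reporter retains an in-frame piece of the native protein that the antibody recognizes, because the reporter then supplies both signals. Our sequenced transgene encodes no SOX9 residues, so the antibody gives an independent readout.

1. Acquire single confocal planes from matched cortical regions in both genotypes, using identical settings. Choose fields in the DNA channel so that reporter brightness does not influence sampling.

2. Set the GFP threshold using noncarrier sections, and assess background in the SOX9 channel using sections without primary antibody. Check bleed-through with singly stained sections.

3. As routine quality control, confirm that SOX9 staining is nuclear and similarly distributed in carriers and noncarriers.

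4. Identify cells by their nuclei and score each channel separately before merging the calls. Include dim cells that are clearly above background, since scoring only the brightest could hide cells that the reporter misses.

5. Calculate the fraction of reporter cells that express the protein as N(GFP+ and SOX9+)/N(GFP+), where N is the number of cells. A low value would point to ectopic expression or to GFP persisting after SOX9 has gone.

6. Calculate the fraction of expressing cells that are labeled as N(GFP+ and SOX9+)/N(SOX9+). A low value would mean that the reporter misses part of the population.

7. Compute both fractions for each mouse, then report their means and variation between animals. Record whether mismatched cells cluster in particular layers.

If both fractions are high, we will accept the overlap as evidence that the reporter is faithful in adult cortex. No fusion expression test or indirect comparison through another marker is needed.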